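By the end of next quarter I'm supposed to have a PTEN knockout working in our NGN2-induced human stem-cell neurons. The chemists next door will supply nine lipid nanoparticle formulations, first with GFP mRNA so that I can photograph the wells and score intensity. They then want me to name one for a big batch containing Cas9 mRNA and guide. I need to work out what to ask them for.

I need to ask for small editing batches before any big one, including the formulations that photograph poorly. Naming a favourite from the pictures would be a gamble. With neurons like ours, a particle can glow several times more strongly than its neighbour and produce fewer than half as many edits. The photographs are still useful for showing delivery and obvious harm.

My request, then, is Cas9 mRNA with the same chemically modified PTEN guide in all nine, at a 1:1 mass ratio. Three wells each makes 27 wells, each with 20,000 neurons and 125 ng total RNA in 100 µL.

The deadline makes a day-four harvest tempting, but editing will still be climbing. I'll take the whole plate at day 14, score survival and sequence PTEN.

If the rankings disagree, the chemists will ask why, and I'll have to say the reason isn't known. I can still give them a name. The big batch goes to the top editor with acceptable survival, after a fresh preparation repeats the result in my next induction.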